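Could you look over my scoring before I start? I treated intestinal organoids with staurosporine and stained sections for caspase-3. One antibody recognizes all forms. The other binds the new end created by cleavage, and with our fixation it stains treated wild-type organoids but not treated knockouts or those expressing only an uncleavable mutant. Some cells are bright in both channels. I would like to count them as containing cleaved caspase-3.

Your second antibody recognizes the cleaved end itself, and you have validated it under your staining conditions. Trouble arises when cleavage is inferred from missing precursor staining, since fixed precursor can hide its epitope and pass for the cleaved form. Your assignment rests on a positive signal, so go ahead with the count. Image treated and untreated organoids at identical settings, set the threshold from your negative controls, and report the fraction of cells positive for the cleaved end in each independent culture.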